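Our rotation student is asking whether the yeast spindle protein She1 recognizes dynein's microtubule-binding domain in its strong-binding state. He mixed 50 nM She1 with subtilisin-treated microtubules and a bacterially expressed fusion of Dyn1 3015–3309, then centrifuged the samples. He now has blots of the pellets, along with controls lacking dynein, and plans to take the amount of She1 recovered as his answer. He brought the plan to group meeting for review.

Recruitment reflects the domain's conformation, which is set by the register of its stalk helices. His 3015–3309 fusion behaves as the weak 89:82 register and could partly hide She1 binding, even at matched occupancy. He should graft Dyn1 3097–3220 straight onto the coiled coil of seryl-tRNA synthetase, with no flexible linkers. To keep the stalk, he should use 3019–3309 (85:82), cross-linked through K3077C/A3250C and kept free of reductant. After checking the boundaries and measuring microtubule affinity, expecting about 1 µM for the graft, he can compare She1 recruitment per bound fusion across constructs.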